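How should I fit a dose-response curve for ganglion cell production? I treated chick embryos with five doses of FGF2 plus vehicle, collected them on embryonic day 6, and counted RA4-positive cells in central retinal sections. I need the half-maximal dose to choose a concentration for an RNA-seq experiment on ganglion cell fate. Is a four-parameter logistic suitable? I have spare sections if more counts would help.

Best answer: RA4 counts arise as precursors of every retinal neuron class briefly express the antigen, as they do neurofilament-M. Your curve could therefore track general neurogenesis, and by day 6 RA4 also misses most ganglion cell bodies. Filtering by shape or vitreal position won't help, since other precursors migrate there too.

Before fitting, restain your spare sections and count Islet1-positive, Prox1-negative nuclei in stage-matched embryos. Exclude choline acetyltransferase-positive cells, because the first cholinergic amacrine cells otherwise qualify. Then try your logistic on those estimates and choose the dose.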